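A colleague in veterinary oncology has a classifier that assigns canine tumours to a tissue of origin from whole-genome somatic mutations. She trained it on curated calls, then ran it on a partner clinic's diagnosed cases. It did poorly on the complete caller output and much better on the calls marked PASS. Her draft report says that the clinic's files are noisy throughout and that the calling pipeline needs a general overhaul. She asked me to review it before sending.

Her comparison shows that the failed calls do harm, but it does not show which ones. A single recurring false substitution can cause most of such a loss, because it pushes every dog's profile in the same direction. Scattered mistakes tend to leave the tissue pattern readable.

Before recommending an overhaul, she should compare the 96-class trinucleotide spectra of failed, passing and training calls within each tumour type. A class inflated across unrelated cancers is a suspect, particularly if its calls sit in single-base repeats. She should remove each suspect's failed calls alone, rescore with the same model, and divide the accuracy gained by the gap between PASS and unfiltered accuracy. She should then confirm the best candidate in held-out dogs, against removing equally many failed calls from other classes.

One removal can recover around four-fifths of the gap, although the evidence is narrow and may not transfer to dogs. If her own measurement agrees, the clinic has one specific fault to address first. Real predictions should still use fully filtered calls.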